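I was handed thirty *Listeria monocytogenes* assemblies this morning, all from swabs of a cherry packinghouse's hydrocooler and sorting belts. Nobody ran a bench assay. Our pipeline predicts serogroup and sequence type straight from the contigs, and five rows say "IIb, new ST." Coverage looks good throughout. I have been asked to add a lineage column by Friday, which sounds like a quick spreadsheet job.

Can I just convert IIb to lineage I? That is usually right, but the software only searches for the Doumith PCR markers, so it inherits that assay's blind spot. ORF2819 also occurs in some lineage III strains. Deeper coverage would merely confirm that the gene is there. Since lineage III can be plentiful in packinghouses, I need better evidence for those five new types.

I'll start with their allele profiles. Any that matches a member of an established clonal complex at six of seven loci can normally inherit its lineage. For the rest, I already have genomes, so I'll call core-genome MLST alleles, add references from lineages I through IV, and make a neighbor-joining tree from the allele differences. I'll assign a lineage only where the clustering is clear.

I mustn't assume that new means III, and I know of no dependable error rate. For now, those cells will say "unconfirmed, I or III possible." If the tree contradicts the markers, I'll follow the tree and keep IIb in its own column, without translating it into a serotype.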